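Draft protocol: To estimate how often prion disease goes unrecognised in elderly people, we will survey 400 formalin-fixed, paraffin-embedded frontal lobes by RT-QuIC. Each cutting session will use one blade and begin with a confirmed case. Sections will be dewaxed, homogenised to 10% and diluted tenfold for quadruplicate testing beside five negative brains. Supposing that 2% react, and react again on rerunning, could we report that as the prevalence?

Comments: This design counts rare events at high sample input and treats repeatability as proof. When true cases are scarce, even a small false-positive rate can supply the entire count, and an error built into the specimen can repeat as faithfully as a real finding.

Here the confirmed case could contaminate the sections cut after it. Also, your final tissue dilution is 10⁻², where dewaxed brain is at more risk of false reactions than of inhibition. Laboratories differ in this, for no established reason, and five negatives cannot show where yours stands. Rerunning may remove random reactions while preserving carry-over, so 2% could be a large overestimate. Revise as follows before claiming a prevalence.

1. Deface every block with a new blade, and sample it with another.
2. Titrate known positives, including weak ones, from 10⁻² to 10⁻⁸ beside at least several dozen identically processed negatives. Cleanly recut and retest negatives that react.
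3. Fix one dilution for best separation, starting at 10⁻⁴ tissue (1:1,000 of your homogenate), and verify it and its threshold on independent known samples.
4. Make all survey calls at that dilution, referring reactions seen only at 10⁻² or 10⁻³ for immunohistochemistry.
5. Recut suspect survey blocks with new blades, and retest them before counting them as cases.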